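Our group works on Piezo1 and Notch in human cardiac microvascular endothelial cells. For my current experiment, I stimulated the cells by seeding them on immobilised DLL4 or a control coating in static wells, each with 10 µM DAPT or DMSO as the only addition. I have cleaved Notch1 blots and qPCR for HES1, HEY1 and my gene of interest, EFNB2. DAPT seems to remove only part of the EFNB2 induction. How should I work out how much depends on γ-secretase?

Compare the induction by DLL4 with and without DAPT, and read the difference as the γ-secretase-dependent part. The ordinary inhibitor analysis suits your design.

That reading becomes unsafe when the stimulus is the Piezo1 agonist Yoda1. Limited evidence suggests that 10 µM DAPT can cut Yoda1-evoked calcium entry by roughly a third, which could shrink a response without involving Notch. Such experiments need calcium measurements with DAPT present and corroboration with the ADAM10 inhibitor GI254023X. You activated Notch directly with ligand in static wells, so there is no Yoda1-evoked entry for DAPT to weaken, and you can proceed with the data you have.

1. Confirm on your blots that DLL4 raised cleaved Notch1 and that DAPT suppressed it. HES1 and HEY1 should follow the same pattern.

2. Normalise EFNB2 to stable reference genes, then express all four groups relative to the control coating with DMSO. Use that shared control for the blots too, because DAPT can push basal cleaved Notch1 so close to background that dividing by it gives unreliable fold changes.

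3. Within each independent experiment, calculate induction on a linear scale as expression on DLL4 minus expression on the control coating. Do this separately for DMSO and DAPT.

4. Calculate the fraction lost as 1 − (induction with DAPT / induction with DMSO). Report its mean and confidence interval across experiments.

5. Interpret the remaining induction alongside the blots. If some cleavage persists, the remainder may reflect incomplete inhibition.

If the loss is reproducible and the controls behave, report that EFNB2 induction by DLL4 depends at least partly on γ-secretase, as expected for Notch signalling. Add NOTCH1 knockdown if you want to name that particular receptor, since γ-secretase also cleaves other Notch receptors and unrelated substrates.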